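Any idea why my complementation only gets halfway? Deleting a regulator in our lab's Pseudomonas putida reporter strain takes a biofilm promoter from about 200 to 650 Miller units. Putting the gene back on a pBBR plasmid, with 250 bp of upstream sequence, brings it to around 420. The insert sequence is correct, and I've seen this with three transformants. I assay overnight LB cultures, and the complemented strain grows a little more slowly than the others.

My best bet is that plasmid burden or antibiotic is skewing the comparison, given the slower growth. Assay parent and mutant with empty vector alongside the complemented strain, under identical selection and at matched OD. If the parent also reads about 420, you have full complementation.

If a gap remains, check these in order:

1. Expression may be wrong. Your 250 bp could miss an operon promoter, while multiple copies can overshoot. Titrate an inducible version, or use single-copy mini-Tn7 with the full promoter.
2. Some cells may have lost the plasmid. Compare colony counts with and without antibiotic, and use fresh selective cultures.
3. The deletion may affect a neighbour, or the strain may carry another mutation. Restore the gene at its native locus, and remake the mutant if that fails.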